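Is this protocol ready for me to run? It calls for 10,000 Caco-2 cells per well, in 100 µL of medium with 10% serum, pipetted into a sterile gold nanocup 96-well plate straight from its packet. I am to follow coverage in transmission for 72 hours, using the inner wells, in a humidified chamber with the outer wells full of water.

Evaporation is the obvious thought over three days, but the humidity and water-filled border deal with that. What makes me pause is that a surface-limited measurement is being left to whatever happens to stick. Such detectors miss anything beyond their reach, so scant contact reads as scant sample. A light seeding on untreated gold could leave me with weak, patchy traces, and I would underestimate a healthy culture.

So it isn't ready. Caco-2 can attach better and read more strongly on polyethyleneimine (PEI) than on bare gold, poly-L-lysine or collagen IV, and 20,000 cells can stabilise a signal that is sparse at 10,000. Since results elsewhere are mixed, I'll pilot the revised version beside the original.

The revision is 50 µL of sterile 100 µg/mL PEI for two hours at 37°C, in blanks as well, followed by two sterile water washes to clear toxic free PEI. I'll take the baseline in warm medium after coating, then seed 20,000 cells.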